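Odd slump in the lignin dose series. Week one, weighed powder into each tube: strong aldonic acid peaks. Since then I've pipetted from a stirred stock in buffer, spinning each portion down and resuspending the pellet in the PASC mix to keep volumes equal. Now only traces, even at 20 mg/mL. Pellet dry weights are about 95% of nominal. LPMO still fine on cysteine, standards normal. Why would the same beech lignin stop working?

You're most likely pouring off the active reductant with the supernatant. Much of lignin's ability to drive an LPMO can come from small, soluble phenolics, which reduce the copper and generate peroxide as they oxidize. In week one they went into the tube with the powder. Now they leach into the stock buffer, and your spin is effectively a wash, leaving a solid that may not readily replace them. Recovering 95% of the mass fits: at 20 mg/mL, the missing 5% could be up to 1 mg/mL of solubles, or several millimolar as small phenolics.

The other candidate is aging, since stirring in air gradually oxidizes the reducing groups, especially at neutral pH or above. Both may be happening. Your cysteine control and standards largely clear the enzyme and the analysis.

Washing and soaking don't weaken every lignin, so check yours with five conditions at one dose: fresh powder, the usual pellet, whole unspun stock, stock supernatant alone, and fresh powder soaked for an hour or two, spun and resuspended. Include no-enzyme blanks, since soluble lignin can add peaks. If whole stock or supernatant restores the aldonic acids, the discarded liquid is the explanation. If all the old fractions fail and washing also weakens fresh powder, the solubles matter but have since oxidized. If washed fresh powder works well and the old stock doesn't, suspect aging or slower leaching. Should fresh powder itself fail, try an unopened portion and check the reaction pH.

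For the series, go back to weighing powder, or make a concentrated slurry just before use and pipette it whole with a wide-bore tip, equalizing volumes with buffer. Add lignin, PASC and enzyme together, keeping any delay short and equal across tubes, since holding lignin and PASC warm for a day can lower the yield even with nothing discarded. Repeat the doses run with pellets, as they aren't comparable with week one, but keep those data as a useful washed-lignin comparison.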